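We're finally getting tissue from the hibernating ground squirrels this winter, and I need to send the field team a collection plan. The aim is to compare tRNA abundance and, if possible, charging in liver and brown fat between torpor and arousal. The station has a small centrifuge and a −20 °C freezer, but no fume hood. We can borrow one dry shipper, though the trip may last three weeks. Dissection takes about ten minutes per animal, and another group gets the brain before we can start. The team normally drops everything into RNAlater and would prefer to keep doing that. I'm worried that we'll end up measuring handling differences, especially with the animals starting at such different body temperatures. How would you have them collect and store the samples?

I'd have them snap freeze in the dry shipper. RNAlater penetrates slowly and can't be relied on to preserve charging, but makes a good abundance backup. Neither needs a hood, and you can extract with cold acidic phenol at home.

The delay is your biggest problem, because charging can shift within minutes and will shift faster in warm animals. Ask whether a second person can take liver and brown fat while the brain is removed. Otherwise, keep the delay short and equal, and treat charging as exploratory. Standardize euthanasia and tissue order, alternate groups, and record body temperature and time to freezing. In a few animals per state, hold extra pieces in the carcass for another five and ten minutes to estimate the handling effect.

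Freeze duplicate 50 to 100 mg pieces against metal prechilled in the shipper, then store them in prechilled cryovials. Put another piece, under 5 mm thick, in ten volumes of RNAlater, keep it cold but unfrozen overnight, then move it to −20 °C.

Test the shipper beforehand by weighing it daily with realistic openings, since three weeks may exceed its working hold time. If so, arrange a recharge or early return. Failing that, use RNAlater throughout and settle for abundance.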